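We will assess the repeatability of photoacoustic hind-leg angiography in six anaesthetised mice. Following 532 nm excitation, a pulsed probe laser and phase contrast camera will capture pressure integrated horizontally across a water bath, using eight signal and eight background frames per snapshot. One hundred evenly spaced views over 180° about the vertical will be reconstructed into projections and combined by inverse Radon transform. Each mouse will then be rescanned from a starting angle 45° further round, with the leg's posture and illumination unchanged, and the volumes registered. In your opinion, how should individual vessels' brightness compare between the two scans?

Each vessel should be about equally bright in both scans, apart from noise, registration error and physiological drift.

A vessel lying along the probe beam will look bright in that projection, but could this carry into the volume? The inverse Radon transform expects exactly such line integrals, and uses the other views to distribute the signal back along the vessel. Moreover, the views are 1.8° apart, so 45° is exactly 25 steps. Seventy-five views are repeated, and the other 25 sample the same lines from the opposite side. Any streaks from angular sampling should therefore be shared. With posture and illumination unchanged, the registered volumes should agree closely, vessel by vessel.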